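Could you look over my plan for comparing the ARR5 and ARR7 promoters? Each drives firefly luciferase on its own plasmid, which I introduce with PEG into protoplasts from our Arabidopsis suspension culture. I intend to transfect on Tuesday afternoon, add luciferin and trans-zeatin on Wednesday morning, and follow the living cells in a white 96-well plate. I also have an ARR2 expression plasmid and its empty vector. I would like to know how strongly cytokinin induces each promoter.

Move the transfection to early Tuesday and measure that same day. Your plasmids are expressed without hormone, so by Wednesday the wells will be bright, and that background can hide most of the induction. With background B and hormone-dependent signal S, the fold change is 1 + S/B, which sinks toward one as B grows. Normalizing each well to its baseline leaves B in the denominator and will not help.

1. Prepare each reporter alone and with ARR2 as a positive control. This type-B response regulator can boost hormone-specific activity roughly 5- to 30-fold, though background may rise too. Equalize total DNA with empty vector, since extra plasmid lowers reporter output.
2. Finish the washes by 09:00 and keep the cells at about 25°C.
3. At 15:00, six hours later, divide each transfection into at least four mock and four treatment wells. Add D-luciferin to 200 µM.
4. Immediately begin reading every 5 minutes for an hour, and confirm that paired wells agree.
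5. At 16:00, add trans-zeatin to 1 µM or matching solvent. Resume at once and read for up to 10 hours. Fast promoters peak after about 1 to 2 hours.
6. Calculate the area under each curve (AUC) after treatment. Report both AUC(treated)/AUC(mock) and AUC(treated) − AUC(mock).

The six-hour figure comes from a single culture, and masking by accumulated luciferase is an inference. In your first run, therefore, try rests of 4, 6 and 8 hours alongside overnight. Keep whichever best separates treated from mock wells relative to replicate noise, even if it is dimmer. A weak responder may need 8 hours.

If you get plenty of light but little induction, shorten the rest first. Then use qPCR on an endogenous target to see whether the cells are responding behind a masked reporter.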